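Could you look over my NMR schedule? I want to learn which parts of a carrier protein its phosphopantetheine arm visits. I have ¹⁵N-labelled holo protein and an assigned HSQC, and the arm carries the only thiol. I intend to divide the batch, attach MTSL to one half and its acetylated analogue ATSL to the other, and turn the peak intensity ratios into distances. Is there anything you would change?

These ratios arise because an unpaired electron speeds the relaxation of nearby protons, and they report distance only if both samples adopt the same conformations. ATSL can restrict a mobile arm, probably by docking, and create two long-lived states of identical mass. Your most informative peaks may then double, and dividing by one component inflates the ratio roughly twofold, making distances too long.

Make the reference from the MTSL sample itself. Label reductant-free protein with tenfold excess MTSL for 16 hours at 20 °C, remove free label by size exclusion, and confirm the mass. Finish all paramagnetic measurements, including amide proton R₂. Then add fivefold excess ascorbic acid from a 200 mM stock and wait two hours at 25 °C. Avoid DTT and TCEP, which remove the label. Recheck the pH, remeasure once the recovered peaks stop growing, and calculate Γ₂ = R₂(paramagnetic) − R₂(reduced).

The evidence against ATSL is narrow, so judge any reference by overlaying it on your holo spectrum, and reject it if peaks are doubled.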